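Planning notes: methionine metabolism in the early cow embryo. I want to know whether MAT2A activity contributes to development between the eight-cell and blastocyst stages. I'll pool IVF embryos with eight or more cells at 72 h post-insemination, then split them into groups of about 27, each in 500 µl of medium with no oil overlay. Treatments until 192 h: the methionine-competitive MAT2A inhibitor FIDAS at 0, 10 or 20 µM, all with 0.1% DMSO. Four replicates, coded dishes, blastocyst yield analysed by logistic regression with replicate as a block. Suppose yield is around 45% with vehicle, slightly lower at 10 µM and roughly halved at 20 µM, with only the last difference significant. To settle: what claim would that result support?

If this experiment gave a wrong answer despite healthy vehicle controls, the likeliest faulty step would be equating FIDAS exposure with MAT2A inhibition. Nothing in the design measures S-adenosylmethionine (SAM), and a lipophilic stilbene present at 20 µM for five days could impair cleavage through another target. That effect would have to explain most of the lost yield to overturn the interpretation. This is possible, although the dose is reasonable for an inhibitor competing with methionine in the medium, and embryos need SAM for methylation and polyamine synthesis. The weak response at 10 µM fits either explanation.

Delivery is another step that the vehicle cannot check. A lipophilic drug could leave the medium, but omitting oil removes the main sink. Remaining losses to plastic or albumin would make the compound look less potent, and could not create the inhibition. Evaporation from 500 µl should be modest in a well-humidified incubator and shared by all groups, so it is unlikely to halve yield selectively.

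The result would therefore support the claim that 20 µM FIDAS, applied from 72 to 192 h, reduces blastocyst formation from about 45% to roughly 22%, consistent with MAT2A activity contributing to development after the eight-cell stage. It would not establish an absolute requirement, a threshold between the two doses, or an epigenetic mechanism. The experiment is sound for that limited claim. Firm attribution to MAT2A would need a fall in embryo SAM together with rescue by extra methionine, or a matching effect from an unrelated inhibitor or knockdown.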